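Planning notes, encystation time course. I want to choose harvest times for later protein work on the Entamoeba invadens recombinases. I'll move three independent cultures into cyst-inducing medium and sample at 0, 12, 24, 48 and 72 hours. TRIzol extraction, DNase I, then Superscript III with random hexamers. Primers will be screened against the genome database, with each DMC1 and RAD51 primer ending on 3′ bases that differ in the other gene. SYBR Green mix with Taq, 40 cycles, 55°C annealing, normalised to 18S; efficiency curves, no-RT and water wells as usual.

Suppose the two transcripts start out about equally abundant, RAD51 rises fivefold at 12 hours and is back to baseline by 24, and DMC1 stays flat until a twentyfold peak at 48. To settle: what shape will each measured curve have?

Cross-amplification is the first consideration, since the genes are related. Taq lacks proofreading activity, so it cannot trim away the discriminating 3′ bases, and copying the wrong transcript requires both mismatched primers to extend. Even at 55°C, this should be inefficient. For the DMC1 peak to double the apparent RAD51 signal, cross-detection would have to reach about 5%, far above what two terminally mismatched primers should allow.

TRIzol lyses trophozoites more readily than chitin-walled cysts, so late samples could underrepresent mature cysts. However, 18S comes from the same lysed cells and corrects for simple loss of yield. Selective lysis could alter the height of the late peak, but erasing a twentyfold rise would require nearly all the induced transcript to remain in unbroken cells. Mechanical disruption in TRIzol is a sensible safeguard. Random hexamers copy 18S appropriately, and DNase with no-RT wells covers genomic DNA.

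The measured curves should therefore follow the true ones. RAD51 will rise about fivefold at 12 hours and return to baseline from 24 hours, with no appreciable second peak. DMC1 will stay flat through 24 hours and peak at roughly twentyfold at 48. Protein harvests should centre on 12 and 48 hours respectively, each with a later sample to allow for lag.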